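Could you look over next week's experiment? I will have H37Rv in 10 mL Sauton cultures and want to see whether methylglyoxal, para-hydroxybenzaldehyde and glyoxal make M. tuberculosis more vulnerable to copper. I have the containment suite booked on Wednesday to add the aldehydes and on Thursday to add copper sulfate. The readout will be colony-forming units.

Keep both bookings, but move methylglyoxal to Thursday. Freshly diluted and added with copper at an otherwise harmless dose, it strongly increases killing. Those who have used it as a pretreatment find that it protects instead, so Wednesday could give you the opposite answer.

Leave para-hydroxybenzaldehyde on Wednesday at 1.2 mM, since it works with a 24-hour lead.

For glyoxal, assume neither pattern. Divide a culture, dose half on each day, and give both halves copper on Thursday, with matching controls. Repeat that, report both results, and continue with whichever timing leaves fewer colonies than copper alone.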